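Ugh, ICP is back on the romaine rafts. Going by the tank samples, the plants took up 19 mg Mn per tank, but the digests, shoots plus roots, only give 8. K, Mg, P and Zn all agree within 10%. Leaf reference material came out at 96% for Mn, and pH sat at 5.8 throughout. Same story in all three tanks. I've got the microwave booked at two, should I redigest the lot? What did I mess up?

You probably didn't mess anything up, and I wouldn't redigest the lot. Mn can leave solution without ending up in the plants, even when chelated and held at pH 5.8. The gap ranges from none to over half, depending on the system. Good reference recovery and four balanced elements suggest that's what happened here, so report 8 mg as uptake and 11 mg as unaccounted for.

Precipitation or microbial oxidation is plausible, but the cause is uncertain. To trace the missing Mn, I'd look in this order:

1. It may coat the rafts, walls, airstones and filters. Soak a measured area of each, brown or not, in 2% nitric acid with 1% hydrogen peroxide for 30 minutes. Run the extracts against a clean material blank and scale up to the tank.

2. It may have settled out or washed off the roots. Collect the sludge and any saved root rinses, digest them, and add that Mn to the balance.

3. Your starting figure could be high. Rerun the saved initial solution with a Mn spike and compare it with the recipe.

Don't clean the tanks yet. Use the two o'clock slot for sludge, scrapings, a blank and one root sample per tank, with peroxide in the mix, since Mn oxides can resist nitric acid alone and a leaf reference wouldn't reveal that. Don't count on the roots holding the difference, though. Redo the rest and revise the 8 mg only if those root samples come back higher.

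If the tanks are already scrubbed, hang removable plastic strips in the next run to catch deposits. Either way, keep calculating Mn uptake from dry mass and tissue concentration, since tank samples give only an upper bound and no fixed correction carries between runs.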